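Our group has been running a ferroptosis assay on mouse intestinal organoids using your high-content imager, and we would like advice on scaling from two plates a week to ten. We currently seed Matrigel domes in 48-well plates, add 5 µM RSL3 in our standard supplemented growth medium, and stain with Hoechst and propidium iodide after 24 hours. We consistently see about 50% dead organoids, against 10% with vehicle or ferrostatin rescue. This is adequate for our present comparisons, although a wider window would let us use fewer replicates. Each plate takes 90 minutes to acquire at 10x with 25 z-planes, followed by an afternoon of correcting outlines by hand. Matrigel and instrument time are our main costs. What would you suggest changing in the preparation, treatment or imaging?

I would move to 96-well plates, acquire far fewer images, and test antioxidant-free treatment medium. Standard organoid medium usually contains B27 and N-acetylcysteine, both of which can oppose ferroptosis and may explain why 5 µM RSL3 kills only half.

- For treatment, grow the organoids as usual, then wash twice and dose in medium with antioxidant-free B27 and no N-acetylcysteine, keeping the growth factors. First compare both media at 0.1 to 10 µM RSL3, with vehicle and ferrostatin controls. If background death rises, shorten the exposure or remove only one supplement.
- For preparation, seed 5 µL domes containing roughly 50 to 100 evenly sized fragments in 50 to 70% Matrigel. These use less matrix and need shallower stacks. Chilled tips and a prewarmed imaging plate help keep them consistent. If centering domes is troublesome, seed onto a thin Matrigel coat, which also brings organoids closer to one plane.
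- For imaging, try 4x or 5x with five to seven planes about 50 µm apart and 2 × 2 binning. That is normally enough to score whole organoids, and 15 to 20 minutes per plate is a reasonable target. Keep 10x for representative pictures.
- For analysis, segment maximum projections using the combined Hoechst and PI signals, exclude debris by size, and measure the PI-positive fraction of organoid area per well. Touching organoids then need no separating, which should remove most hand correction. Set thresholds from each plate's controls, including a detergent-killed well.

Before switching, image one of your current plates both ways and check the automated result against your corrected scores. Then validate the new medium and format, aiming for a Z′ near 0.5 or better across independent runs before cutting replicates. If the window stays narrow, try treating younger, smaller organoids, which also have less PI-positive luminal debris.

At ten plates a week, stagger dosing to match acquisition order so that every plate receives the same exposure.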